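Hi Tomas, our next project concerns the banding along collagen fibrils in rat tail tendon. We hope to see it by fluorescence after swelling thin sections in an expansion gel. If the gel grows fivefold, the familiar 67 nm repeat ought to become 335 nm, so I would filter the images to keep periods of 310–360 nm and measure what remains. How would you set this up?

Leave that filter off at first, because it could discard your real repeat. In expanded procyclic trypanosomes, corset microtubule spacing is about a quarter wider than electron microscopy and the gel factor predict, even though cell length scales as expected. For collagen, assume neither fivefold scaling nor that excess.

Fourier-transform about ten flat patches, inspect each whole spectrum and take the reciprocal frequency of the strongest periodic band. Inverse-transformed, that band should reproduce most of the banding, and the remainder should not. Build your filter around it, and report the expanded repeat alongside your measured gel factor.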